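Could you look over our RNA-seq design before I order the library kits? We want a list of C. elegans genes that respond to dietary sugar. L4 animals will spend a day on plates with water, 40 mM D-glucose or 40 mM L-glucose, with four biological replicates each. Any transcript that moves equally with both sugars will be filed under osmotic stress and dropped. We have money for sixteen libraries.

Your filter discards everything L-glucose changes, yet that sugar shares D-glucose's reactivity and can reproduce a real glucose response. Spend the four spare libraries on 40 mM sorbitol, a nonreducing osmolyte, grown alongside the other groups. For each gene, estimate sorbitol minus water as the osmotic part, and test each glucose directly against sorbitol, with confidence intervals. Label a gene probably osmotic only when all three solutes move it alike. Keep genes for which both glucoses act beyond sorbitol, since they may respond to glucose without requiring its metabolism.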